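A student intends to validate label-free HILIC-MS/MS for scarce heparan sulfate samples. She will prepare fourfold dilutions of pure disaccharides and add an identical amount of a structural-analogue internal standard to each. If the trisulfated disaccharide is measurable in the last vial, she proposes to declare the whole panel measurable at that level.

1. What could her criterion overlook?

ΔUA,2S-GlcNAc,6S can become unmeasurable on dilution before all the other disaccharides, including the trisulfated one.

2. Why might that happen?

The cause is unsettled, but the internal standard probably contributes background. Any constant background dominates a sufficiently dilute analyte.

3. What should she do before blaming fragility or ionisation?

She should compare solvent with the working internal standard alone, ahead of concentrated standards. Analyte signal in both suggests carry-over or contamination, whereas signal only in the latter implicates the spike. She should withhold approval until she has checked every channel.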